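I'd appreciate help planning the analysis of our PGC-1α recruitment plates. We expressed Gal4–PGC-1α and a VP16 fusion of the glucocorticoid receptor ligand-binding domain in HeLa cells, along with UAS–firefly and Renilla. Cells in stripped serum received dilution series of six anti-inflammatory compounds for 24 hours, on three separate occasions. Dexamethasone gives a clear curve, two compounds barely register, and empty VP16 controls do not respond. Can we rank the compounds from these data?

You can rank them with the data you have. Flat responses deserve extra suspicion when the receptor partners with RXR, as FXR does, because recruitment can go undetected unless RXR is cotransfected. Your construct is the glucocorticoid receptor, which does not rely on RXR, so that concern does not apply.

1. Inspect the Renilla counts, and flag concentrations where a sharp fall suggests toxicity.
2. Calculate firefly/Renilla for each well, then divide by the average for vehicle wells from the same mix and day.
3. Fit a concentration–response curve for each responding compound in each run. Report an EC50 only where the curve reaches a plateau.
4. Rank potency by EC50 and efficacy by maximum response relative to dexamethasone, showing the variation between runs.
5. List the two low responders as giving little or no detectable PGC-1α recruitment over the tested range.

Your dexamethasone and empty VP16 controls show that the assay responds and requires the receptor. Label the ranking as specific to PGC-1α, since another coactivator could order the compounds differently.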